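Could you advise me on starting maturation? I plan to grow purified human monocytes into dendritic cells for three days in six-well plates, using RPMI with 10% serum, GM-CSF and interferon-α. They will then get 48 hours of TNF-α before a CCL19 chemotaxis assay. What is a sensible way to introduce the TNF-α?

Whenever two culture stages run together, ask what the first leaves behind, because a lingering cytokine can work against the next one. In the common dendritic cell recipe, that cytokine is IL-4. It restrains TNF-α-driven maturation, reducing migration and T cell stimulation, and as little as 1 ng/mL lowers CCR7. Those cultures need thorough washing before continuing in GM-CSF and TNF-α.

That interference requires IL-4, or its relative IL-13, in the medium. You differentiate with interferon-α and supply neither, so you have no added IL-4 to remove. Pipette TNF-α into the existing wells, with 20 ng/mL as a starting dose, and harvest after 48 hours.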